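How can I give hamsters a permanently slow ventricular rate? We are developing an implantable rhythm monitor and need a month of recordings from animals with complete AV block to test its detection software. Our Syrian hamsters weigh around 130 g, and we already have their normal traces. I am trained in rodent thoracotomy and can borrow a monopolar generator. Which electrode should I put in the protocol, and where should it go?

Most people would reach for a needle and push it down to the node. Unfortunately, current makes it cling to the muscle, which then tears as you pull back. In young rats, you could lose about half to bleeding.

You can get enduring block in rats with the electrode merely sitting on the heart. Use straight 0.8 mm wire with its end polished into a dome. Go in between the right third and fourth ribs, ease the auricle away with a pointed swab, and seat the dome lightly between the fat pad and aorta. Stay off the aorta itself. A 2 mm tip is usually too broad to miss it, and the hemorrhage is fatal. Give 3 seconds at 25 W in coagulation mode, and look for P waves independent of a slow, regular escape rhythm. Wait a minute before a single retry.

Labs disagree on what works best, and those numbers suit 200 g rats. Test the fit in hamster cadavers, then pilot the power, tracking survival and month-long block in every animal.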